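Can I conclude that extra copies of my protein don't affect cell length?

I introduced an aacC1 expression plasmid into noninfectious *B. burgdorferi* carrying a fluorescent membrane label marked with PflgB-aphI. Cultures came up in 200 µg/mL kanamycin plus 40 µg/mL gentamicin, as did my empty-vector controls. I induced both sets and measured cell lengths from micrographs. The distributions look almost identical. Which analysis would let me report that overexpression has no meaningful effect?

Reporting no effect now could mean reporting a comparison of the parent with itself. PflgB-aphI can push the gentamicin minimum inhibitory concentration (MIC) up about fourfold, to approximately 80 µg/mL. At 40, both sets of cultures might consist largely of cells that never received a plasmid. You need selection at 80 µg/mL or above, verified against your labeled parent.

1. Set up that exact parent, a strain with neither marker, and a known aacC1 carrier. Don't use one of your candidates as the resistant control.
2. Dilute gentamicin in twofold steps spanning about 10 to 640 µg/mL final. In duplicate or more, add 100 µL of 2× drug to 100 µL of cells at 20,000/mL.
3. Allow at least four days at 34°C with 5% CO2. Examine a minimum of five dark-field views per well, treating even one moving spirochete as growth.
4. Check again several days later for orange or yellow medium. Take the lowest concentration that is still red and lacks motile cells as the MIC.
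5. Set gentamicin no lower than the parent's MIC and well under the carrier's limit, which should be several hundred µg/mL or more. Twice the parent's MIC, such as 160, is a plausible cushion, although it hasn't been validated. Kanamycin stays at 200.
6. Passage your candidates and empty-vector cultures at that dose with the parent alongside. Clone whatever survives and confirm each construct by PCR.
7. If nothing survives, transform again at the established dose, keeping an equally dense no-DNA control until selection ends.

Your own titration matters because these approximate thresholds have a narrow basis and may shift with the background, the cassette, or semisolid medium.

Then verify expression and repeat the imaging on independent confirmed clones. Decide what length difference would matter and run an equivalence test, using clones as the replicates.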